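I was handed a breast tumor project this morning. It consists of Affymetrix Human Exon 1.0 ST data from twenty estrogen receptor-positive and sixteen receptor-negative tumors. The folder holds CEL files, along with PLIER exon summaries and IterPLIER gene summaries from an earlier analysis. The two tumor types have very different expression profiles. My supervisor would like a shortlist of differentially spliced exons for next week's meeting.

Reusing those summaries would save me an afternoon, but what am I assuming? My statistic is SI = ΔE − ΔG, and expression cancels only if both terms respond to it equally. IterPLIER genes swing further than PLIER exons. I would end up rediscovering the receptor expression signature, with elevated genes labeled as skipping exons and reduced genes as including them.

So I will start over with `apt-probeset-summarize -a rma`, once with `-s` and the core probesets, once with `-m` and the core meta-probesets. I must remember not to log the results again.

I also need DABG calls, counting an exon as present when half or more of a group has p < 0.05. I will keep uniquely hybridizing exons present in either tumor type, provided their gene has at least half its exons present in each. Then I can test exon minus gene values between types.

My first slide will show SI against ΔG, which ought to be flat. Even then, I will call the shortlist provisional until we have RT-PCR.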